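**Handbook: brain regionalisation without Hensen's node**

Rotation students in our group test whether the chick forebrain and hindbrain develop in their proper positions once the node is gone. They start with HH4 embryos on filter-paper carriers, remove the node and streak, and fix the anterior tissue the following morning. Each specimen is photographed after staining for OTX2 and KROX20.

1. Cut ahead of the node and emerging axial mesendoderm, back along both sides of the streak past the neural plate, then diagonally outwards and backwards through the area opaca. Lift out the excised piece.
2. Clear yolk and saline so the tissue stays where you place it.
3. **Nudge both sides into contact with an eyelash knife.** Left apart with room to spread, they fold independently, collide and bulge backwards into the gap. This often puts OTX2 behind KROX20, mimicking reversed polarity.
4. **Burn spots in the membrane all around the explant, close to its edge,** with a soldering iron at about 250°C. Distant or partial barriers allow extraembryonic tissue to expand. Always combine this with step 3, since neither is established alone.
5. Recheck contact, mark anterior and incubate for about 24 hours. The evidence is only illustrative, so film a pilot to check healing and burn distance.
6. Co-stain for CHORDIN and score positives separately, because up to about a quarter will contain node tissue.
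7. Include confined intact embryos to check the barrier, and stage-matched node-retaining explants to assess the node's contribution.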